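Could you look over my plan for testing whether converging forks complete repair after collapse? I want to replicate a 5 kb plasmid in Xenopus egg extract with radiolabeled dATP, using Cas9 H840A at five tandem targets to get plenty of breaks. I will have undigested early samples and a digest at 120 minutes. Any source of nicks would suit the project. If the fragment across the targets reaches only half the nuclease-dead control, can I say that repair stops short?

A half-strength band arises when nearly every plasmid yields one intact daughter and one broken daughter that never contributes a full-length fragment. Five tandem H840A targets give this pattern in egg extract, with efficient collapse and no detectable completion. Yet one target gives detectable, variable synthesis there, so you could not generalize to converging forks.

Run a one-target plasmid alongside yours several times, each with its nuclease-dead control. Calculate collapse as f = 2L/(L + C), using early linear (L) and circular (C) monomers. Normalize the late target fragment to an unnickable fragment and to the dead control. Score the excess over 1 − f/2, the no-repair expectation, adjusted for replication efficiency. Characterize any smears, since products might run outside your band.

If the array repairs less per collapse, replace it with six tet operators alternating with five Nb.BsmI sites on one strand. Nick and gel-purify the plasmid, prebind about 36 μM Tet repressor for an hour, and add 5 μM to the nucleoplasmic mix. Omit repressor for the no-collapse control. Repair often deletes repeats, but synthesis reaches control levels in this extract, so make this your replacement.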